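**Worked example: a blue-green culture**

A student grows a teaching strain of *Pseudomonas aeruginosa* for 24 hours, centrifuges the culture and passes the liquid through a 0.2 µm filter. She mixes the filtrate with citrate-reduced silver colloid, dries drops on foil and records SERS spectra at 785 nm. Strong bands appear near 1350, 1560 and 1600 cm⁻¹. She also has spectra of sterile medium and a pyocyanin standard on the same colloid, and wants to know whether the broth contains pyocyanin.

Broth composition and SERS signal can part company when washed bacteria are dried with silver. Drying apparently frees the cells' contents, so pyocyanin may dominate in late exponential phase and be insignificant once the broth is deeply coloured. This sample, however, was filtered and contains no cells to release anything. Its spectrum reports on substances already dissolved in the broth. The student should make the ordinary comparison. If the whole pattern matches the standard and is absent from sterile medium, she can report pyocyanin in the broth without a growth-phase series.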